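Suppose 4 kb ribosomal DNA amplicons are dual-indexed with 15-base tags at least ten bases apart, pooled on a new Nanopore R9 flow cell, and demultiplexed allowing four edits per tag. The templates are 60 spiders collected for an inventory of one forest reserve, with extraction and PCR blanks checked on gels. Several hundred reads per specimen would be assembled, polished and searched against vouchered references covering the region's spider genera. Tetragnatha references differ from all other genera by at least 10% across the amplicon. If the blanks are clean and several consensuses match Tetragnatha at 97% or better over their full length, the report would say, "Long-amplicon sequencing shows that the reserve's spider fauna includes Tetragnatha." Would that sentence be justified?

With R9 reads, my first thought is whether errors could send a read to the wrong specimen. If the tags are ten edits apart, an observed tag can't be within four edits of two of them, and it would take at least six errors to be accepted as the wrong one. If that spacing counts only substitutions, insertions and deletions could narrow the margin. But follow a misassigned read through: it still came from one of the 60 spiders collected for this reserve. The sentence doesn't say which specimens are Tetragnatha, or how many, so even swapped tubes would leave it true.

What would matter is DNA from outside the collection. The flow cell is new, which removes carryover from an earlier run. Gels can miss traces, so clean blanks don't prove there is no contamination. Still, reagent contamination strong enough to dominate several reactions containing spider DNA should amplify at least as well in the blanks, where it has no competition. And a few stray reads wouldn't determine a consensus built from several hundred.

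Could the sequence be real but the genus wrong? Ribosomal DNA has conserved stretches that match almost any spider, but these matches cover the full length. Over 4 kb, 97% allows about 120 differences, while the other genera sit at least 400 away. Residual errors after polishing would have to change roughly 280 positions specifically towards Tetragnatha, and homopolymer slips won't do that. A chimera could get that close only by containing a good deal of Tetragnatha sequence in the first place. Nor is Tetragnatha winning just because its competitors are missing, since the vouchered references cover the region's genera.

I suppose the DNA could come from a Tetragnatha that another spider had eaten. Digested prey is a poor source of intact 4 kb templates compared with the predator's own tissue, though, and a recent meal would itself point to local Tetragnatha. Some genera may also amplify better than others, but that would undermine claims about absence or abundance, and we're making neither.

So yes, if the results come out as described, the sentence is justified, and I'd report it as written.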